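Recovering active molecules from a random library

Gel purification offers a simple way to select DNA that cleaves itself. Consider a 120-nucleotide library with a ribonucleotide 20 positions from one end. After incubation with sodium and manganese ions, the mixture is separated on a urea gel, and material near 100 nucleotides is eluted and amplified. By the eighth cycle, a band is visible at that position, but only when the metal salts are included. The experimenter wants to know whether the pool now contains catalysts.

The band alone cannot answer this, because the procedure rewards any molecule that reaches the excised position. Cations entering the loading buffer allow certain guanine-rich strands to fold even in 7 M urea. These compact strands migrate as though they were shorter, and they can overrun a pool without ever cleaving. Like catalysts, they need metal ions and become more abundant with each cycle.

Sample preparation must therefore remove the ions and leave no time for refolding. Add two equivalents of EDTA per divalent ion, precipitate the DNA with ethanol, and wash the pellet with 70% ethanol. Redissolve it in 7 M urea and EDTA without added salt. Heat it to 90 °C for five minutes and transfer it directly to a waiting gel. In a salty sample, even a few minutes of cooling can restore much of the fold.

The prevalence of such impostors is not known, so every new band deserves a test. Seek both cleavage fragments, and rerun the eluted band immediately after salt-free heating. A true product remains at 100 nucleotides, while an intact strand returns to 120.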